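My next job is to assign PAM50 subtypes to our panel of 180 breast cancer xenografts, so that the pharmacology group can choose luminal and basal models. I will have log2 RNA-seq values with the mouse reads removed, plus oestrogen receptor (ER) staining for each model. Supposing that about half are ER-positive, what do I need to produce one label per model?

I need a centring reference that depends little on which models I pick. In patient tumour RNA-seq, redrawing even a large ER-matched subset changes about one call in twenty, because near-ties tip the other way. I'll assume that xenografts are sensitive too.

I'll subtract the gene medians of 48 ER-positive and 32 ER-negative models and assign provisional subtypes by highest Spearman correlation. Then comes the important part. Using all 180 original profiles, I'll compute each subtype's gene means and average them equally, leaving out Normal-like if it is rare. I'll subtract that vector from the original log2 values and classify again.

The benefit is established in patient cohorts, and I can't assume its size here. Ten starting subsets are cheap, so I'll compare agreement with and without the second pass and record the gaps between the top two correlations. No improvement, or flips in clear-cut models, would send me to normalisation and panel composition. I expect better agreement, and will then hand over the second calls with near-ties marked, saving the vector for identically processed models.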